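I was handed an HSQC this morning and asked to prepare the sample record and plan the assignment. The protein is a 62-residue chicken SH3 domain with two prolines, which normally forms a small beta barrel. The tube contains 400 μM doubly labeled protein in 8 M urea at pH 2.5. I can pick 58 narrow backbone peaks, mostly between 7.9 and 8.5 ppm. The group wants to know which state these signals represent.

I start by reading the spectrum against the buffer composition. Clustered peaks can mislead when a domain stays folded and aggregates, losing its core signals to broadening. Under native conditions I would therefore dilute it and try CHAPS before judging. But this tube holds acidic 8 M urea, which should unfold the domain, and I have 58 of the 59 expected peaks (62 − 2 − 1). Nothing points to a hidden core. I will record it as denatured and book the standard triple-resonance experiments at the present concentration.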